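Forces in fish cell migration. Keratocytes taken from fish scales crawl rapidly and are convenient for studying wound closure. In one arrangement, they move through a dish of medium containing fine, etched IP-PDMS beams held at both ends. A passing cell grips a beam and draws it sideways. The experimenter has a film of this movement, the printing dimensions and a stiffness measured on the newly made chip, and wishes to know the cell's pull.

The displacement δ arises as the cell works against an immersed spring. Wetting alone can make such a beam around six times more compliant, after which warming or two days in medium matters little. Measure its sideways midspan stiffness k with an AFM under liquid, then use F = kδ. Dividing a dry value by six is only a stopgap, because the ratio needs checking for each design. Theory that ignores prestress should neither stand in for this calibration nor adjust it: the immersed beam may still be three to eight times stiffer than calculated.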